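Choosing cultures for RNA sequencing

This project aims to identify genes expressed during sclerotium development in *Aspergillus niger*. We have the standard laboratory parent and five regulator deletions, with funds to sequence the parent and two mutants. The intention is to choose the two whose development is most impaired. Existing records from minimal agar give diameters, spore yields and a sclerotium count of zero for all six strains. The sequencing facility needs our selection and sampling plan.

The existing zeros cannot rank the mutants, because the parent makes essentially no sclerotia on that medium. RNA from those plates would also miss the developing structures. Establish the phenotype first.

1. Make malt extract agar containing 10 mL Triton X-100 per litre (1% v/v), which induces sclerotia. Adding detergent to minimal or complete medium does not work.
2. Spread 100 µL of conidia at 250 per mL on each plate, giving separate colonies for counting. Inoculate detergent-free plates too, to reveal spontaneous formation.
3. Incubate at 30°C under consistent lighting. Count sclerotia per well-separated colony on day 6, and recheck on day 14 to separate delay from absence.
4. Include the parent on the same batch in about three independent runs. Induction varies, so compare within runs.
5. Choose mutants that grow adequately on Triton but repeatedly fall below a responding parent. Otherwise you may spend the budget on detergent sensitivity.
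6. Sample from inducing plates and detergent-free controls. The mechanism is unknown, so describe the results as concerning Triton-induced development.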